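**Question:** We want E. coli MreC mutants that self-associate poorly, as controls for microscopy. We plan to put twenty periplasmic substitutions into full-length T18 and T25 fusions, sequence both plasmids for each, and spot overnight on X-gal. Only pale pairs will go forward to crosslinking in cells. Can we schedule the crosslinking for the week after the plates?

**Best answer:** People will warn you about stray cloning mutations, but your sequencing covers that.

Your schedule depends on a filter that passes a candidate only when a reporter drops. If a reporter has a lot of spare capacity, the process behind it can be badly damaged with no drop at all. Pharmacologists meet this in smooth muscle, where inhibiting cyclic AMP signalling can reduce protein phosphorylation while leaving the maximal effect on calcium intact, probably because a small pool of kinase is enough.

For you, self-association is the damaged process and colony color is the unmoved response. With its membrane anchor attached, MreC can give strong color even when mutated to associate poorly. The anchor may concentrate the fusions, or native partners may hold them together. Either way, you could reach crosslinking week with no candidates, having thrown out the controls you wanted.

Schedule different cloning first. Drop the tail and anchor, and put T18 and T25 on the N-terminus of residues 33–367 without a signal peptide, so that the domain stays cytoplasmic. Mutate both fusions. Allow time to verify a strong wild-type signal over empty vectors, screen the panel, and immunoblot the negatives. Support for this approach comes from qualitative plates on one protein, so keep the full-length crosslinking, and book it for representative pale and blue mutants from the domain screen.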